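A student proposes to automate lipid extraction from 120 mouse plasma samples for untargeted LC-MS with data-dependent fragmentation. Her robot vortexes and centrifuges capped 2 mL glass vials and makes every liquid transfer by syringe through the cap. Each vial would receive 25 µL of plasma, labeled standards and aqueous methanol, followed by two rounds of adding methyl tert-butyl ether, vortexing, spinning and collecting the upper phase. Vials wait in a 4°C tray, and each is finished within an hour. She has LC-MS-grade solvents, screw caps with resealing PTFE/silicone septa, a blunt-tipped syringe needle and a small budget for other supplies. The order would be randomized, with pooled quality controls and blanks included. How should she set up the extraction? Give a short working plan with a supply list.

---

The chemistry is a standard ether extraction, so any trouble is likely to come from the automation. Lipid degradation is a minor concern at 4°C within an hour. Drift is covered by randomization and pooled controls, and syringe carryover should yield to ordinary washes. The volumes fit comfortably in 2 mL.

The closure needs more thought. A PTFE/silicone septum is inert only while its PTFE face is intact. Here a blunt needle tears that face before the first vortex, then passes through repeatedly. Methyl tert-butyl ether swells silicone and can extract siloxane oligomers, which would follow the lipids into the upper phase. These ionize well and could suppress lipid signals and take fragmentation slots. Blanks would reveal them, but subtraction cannot recover spectra that were never acquired. The risk looks substantial, although its size depends on the septa.

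Pre-slit or PTFE/silicone/PTFE septa would still expose silicone. Plain PTFE removes the source but does not reseal. That trade seems acceptable because the vials are cold, processing is short, and standards added before extraction largely correct for volume loss. Leakage during vortexing remains the uncertainty worth testing.

The supply list is about 350 silicone-free, PTFE-only septa with compatible caps, matching glass extraction and collection vials, glass inserts, labeled lipid standards, and the existing methanol, water and ether, with isopropanol for washing and reconstitution.

The working plan is to fit PTFE-only septa throughout, including on solvent reservoirs. Before committing samples, run a few blanks and pooled plasma aliquots through the full piercing sequence, checking for leakage and for ion series spaced by 74.019 Da. Then combine 25 µL plasma with standards, 225 µL methanol and 160 µL water. Add 750 µL ether, vortex below the cap, spin and collect the upper phase well clear of the interface. Repeat with 400 µL ether, pool, dry promptly under nitrogen and reconstitute in a fixed volume, following the planned randomized order.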